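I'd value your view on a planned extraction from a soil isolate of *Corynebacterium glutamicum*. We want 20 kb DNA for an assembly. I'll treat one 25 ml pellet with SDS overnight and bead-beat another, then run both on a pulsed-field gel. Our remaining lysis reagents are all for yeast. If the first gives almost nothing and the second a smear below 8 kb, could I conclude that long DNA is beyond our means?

That conclusion excludes some reagents, untested, because of their stated purpose. But what a preparation is sold to digest and what it can digest may differ, since many are mixtures of enzymes.

Both results would be typical of this species. Detergent alone fails to release its DNA, and physical lysis shears it to 2–8 kb. You would be abandoning the assembly while a workable reagent might be sitting among your yeast supplies.

Look for Zymolyase. Although the bacterium lacks yeast glucan, Zymolyase in mixed detergents can release DNA of around 20 kb. It contains protease as well as glucanase, which is a reasonable but unconfirmed explanation. Take a third pellet up in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT and 1 mg/ml RNase A, containing 2% each of SDS, Triton X-100 and Tween-80 and 30 units of Zymolyase 100T. Warm it to 50°C for 30 minutes, move it to 37°C for 3 hours, and extract gently. Only one isolate backs this recipe, so run an enzyme-free tube too, and compare both on your gel before deciding.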